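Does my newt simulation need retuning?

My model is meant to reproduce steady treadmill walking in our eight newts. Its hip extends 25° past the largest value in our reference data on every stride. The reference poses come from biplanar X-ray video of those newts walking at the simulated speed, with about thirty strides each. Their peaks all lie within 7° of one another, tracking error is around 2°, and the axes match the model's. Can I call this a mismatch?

Yes, call it a mismatch and retune the model.

An overshoot like this would be inconclusive if the reference were a handful of cadavers stripped to their ligaments. Those measurements record how far particular joints were pushed, and a living animal may go further. Your reference, however, consists of bone poses from the very animals you are modelling, alive and performing the same task at the same speed. That is the right standard, and 25° is far larger than either their spread or your tracking error.

Go ahead with the ordinary comparison. Normalise the strides to a common cycle, plot all three simulated hip rotations over the recorded curves, and report the size and timing of the departure. Then inspect whatever drives extension in that phase, such as stride length, pelvic motion, foot contact and passive stiffness. Refit, and check the result against strides held back from fitting.

There is no reason to widen the reference range. You can conclude that the present simulation does not reproduce these newts' steady walking.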